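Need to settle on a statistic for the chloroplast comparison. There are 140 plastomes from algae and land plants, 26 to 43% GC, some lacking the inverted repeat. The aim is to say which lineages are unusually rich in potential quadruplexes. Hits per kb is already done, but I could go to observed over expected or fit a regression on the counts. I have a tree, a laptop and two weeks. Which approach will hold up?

Use observed over expected as the measure, and test lineage differences with a phylogenetic regression. Hits per kb will largely track GC over that range, and an ordinary count regression treats close relatives as independent evidence.

1. Remove one inverted repeat copy wherever there are two, so duplicated sequence counts once.

2. Fix the motif definition beforehand. I'd use four tracts of at least three Gs with loops of 1 to 7, searching both strands and merging overlaps. Use G4Hunter with a window of 25 and thresholds of 1.2 and 1.5 as a sensitivity check.

3. Get expected counts from 200 to 1,000 dinucleotide shuffles per genome, within windows of about 1 kb. Local shuffling matters because the GC-rich rRNA genes would otherwise look enriched. This is comfortably a laptop job.

4. Fit log observed over expected against lineage, GC and repeat status, using phylolm in R with Pagel's lambda. Add 0.5 to both counts if there are occasional zeros. Keeping GC in the model catches composition effects the shuffle missed.

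5. Report fold differences with bootstrap intervals for a few predefined lineages, correcting for multiple comparisons. Show hits per kb alongside as description.

Look at your existing counts first. If many genomes have fewer than about five to ten hits, the ratios will be unstable. In that case, make the main analysis a negative binomial regression in brms, with log expected as the offset and a phylogenetic random effect. It handles zeros properly but takes longer to fit and check. If hits sit mostly in protein-coding genes, add a synonymous codon shuffle to see whether the proteins explain them.

I'd spend the first week on counts and the main model, and the second on sensitivity checks, including dropping the rRNA operon. Expect wide intervals, since even a heavily sampled clade may represent one evolutionary change. Call a lineage rich only if it stays high under both motif definitions.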